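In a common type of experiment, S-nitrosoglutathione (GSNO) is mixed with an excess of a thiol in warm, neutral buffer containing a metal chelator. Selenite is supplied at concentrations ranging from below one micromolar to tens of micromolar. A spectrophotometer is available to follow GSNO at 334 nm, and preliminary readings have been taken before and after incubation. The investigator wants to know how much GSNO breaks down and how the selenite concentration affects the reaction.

Follow each mixture through time, and judge decomposition from its lowest absorbance and the spectrum at that moment.

**1. Why is the reading after incubation insufficient?**

Two processes shape the signal. GSNO loss lowers it, and secondary products can later raise it, especially at about 10 µM selenite or above. With cysteine, the loss can be complete in about five minutes, while the products reach a plateau several minutes afterward. That flat stretch looks like a stalled reaction. Because GSNO absorbs weakly, even a modest product signal can suggest that half remains when none does. The added absorbance is uneven across wavelengths, so subtracting A500 fails to eliminate it.

**2. How should extent and speed be measured?**

Begin with a spectrum of GSNO alone. Introduce selenite followed by thiol, and acquire spectra twice a minute for about 30 minutes. Graph A = A334 − A500 and calculate the fraction decomposed as (A_start − A_min)/A_start, stating when the minimum occurred.

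Any rebound makes this a lower limit, since the two processes may overlap. Examine whether the 334 nm band has vanished and whether uncorrected A480 increases, which indicates products.

For speed, fit A(t) = c + a·exp(−bt) to the downward portion only, and compare b across doses. Include 0.5–3 µM selenite, where extent is easier to see.

**3. What checks keep the interpretation sound?**

Omit selenite to measure background loss, which should be minor with DTPA. Omit GSNO to expose product absorbance, but avoid automatically subtracting this control, as GSNO may affect product formation. Verify release by the Griess assay, allowing for nitrite recovery of perhaps only 70%.

Establish the timing separately for every thiol. Cysteine is fastest, followed by homocysteine, glutathione and N-acetylcysteine. Slow or thiol-poor mixtures may really retain GSNO. A single final reading becomes acceptable once a time course has ruled out interference.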